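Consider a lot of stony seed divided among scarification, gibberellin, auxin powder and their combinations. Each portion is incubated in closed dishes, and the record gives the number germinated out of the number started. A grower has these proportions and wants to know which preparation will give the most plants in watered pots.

Each count follows Binomial(n, p), with logit(p) = treatment + setting + interaction. Dishes retain chemicals and moisture while pots drain, which may change treatments unequally. Dish counts alone cannot estimate that interaction, so they cannot rank treatments in pots. Gibberellin alone may fail there while a losing combination wins, although evidence is limited to one species.

Therefore, before dropping anything, sow about 70 seeds each in production pots: untreated, each component, scarification plus gibberellin, and everything. Choose by live seedlings per seed sown after at least two months.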